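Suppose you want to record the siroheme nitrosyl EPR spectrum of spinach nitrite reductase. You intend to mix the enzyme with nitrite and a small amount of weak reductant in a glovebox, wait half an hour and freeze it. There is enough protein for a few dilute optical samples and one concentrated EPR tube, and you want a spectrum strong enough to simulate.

**1. Why might freezing at half an hour give less signal than the protein could supply?**

The nitrosyl may not have filled the sites. In an active-site variant of a different enzyme, cytochrome c nitrite reductase, a five-coordinate nitrosyl forms slowly, and freezing at 30 minutes with limited reductant sacrifices half or more of the signal. Adding 30 equivalents of the NO donor DEANO and waiting another hour doubles or triples that signal, to roughly full occupancy. Whether a siroheme enzyme benefits has to be tested.

**2. How can you find out without spending the concentrated sample?**

Prepare two capped anaerobic 1 mm cuvettes containing 10 µM enzyme, 2 mM nitrite and 20 µM reduced indigo tetrasulfonate at pH 7. After 30 minutes, add 300 µM DEANO to one and the same volume of its solvent to the other. Record spectra for another hour, correcting for dye and nitrite. The solvent cuvette shows what waiting alone achieves.

Follow the siroheme nitrosyl's own bands. The markers at 375–380 nm for five-coordinate nitrosyl and near 423 nm for six-coordinate nitrosyl belong to the cytochrome c enzyme. Confirm, too, that this dye can reduce the spinach enzyme with nitrite present.

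**3. How should the answer determine the EPR preparation?**

If the donor clearly increases the nitrosyl, incubate 60 µM enzyme anaerobically with 2 mM nitrite and 120 µM reduced dye for 30 minutes. Add 1.8 mM DEANO and freeze at the plateau, using the optical time course as your guide. Estimate occupancy by comparing the double integral of a nonsaturated 100 K spectrum with 100 and 200 µM Cu-EDTA standards and dividing the spin concentration by the active-site concentration.

If the donor gives no clear gain, leave it out, and adjust the time or amount of weak reductant in cuvettes before filling the EPR tube.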